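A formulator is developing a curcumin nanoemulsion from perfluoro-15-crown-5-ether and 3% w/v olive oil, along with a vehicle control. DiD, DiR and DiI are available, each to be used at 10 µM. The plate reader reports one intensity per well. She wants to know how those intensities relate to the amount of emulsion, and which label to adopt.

Write a well's signal in the linear range as F = B + gcq, where B is the blank, g the instrument response, c the nominal dye concentration and q the brightness per unit of dye added.

Comparing spectra tempts us to treat q as constant. However, spectral distance excludes only direct absorption and resonance energy transfer, while q also depends on the dye's neighbours in a crowded oil layer. Curcumin lowers q for DiD despite absorbing over 200 nm away, yet leaves its homologue DiR essentially unchanged. We must therefore isolate q.

1. Make the drug the only variable. Prepare loaded and drug-free emulsions for each dye with the same oil, cosolvent and processing. Extra oil alone brightens DiD.

2. Make g and c equal within each pair. Resuspend, fix the gain, and read triplicates neat and at 1:2, 1:4, 1:8 and 1:16 in water. Use 644/665 nm for DiD, 750/780 nm for DiR and 549/565 nm for DiI.

3. Subtract B and divide, which cancels gc. This gives R = (loaded − blank)/(drug-free − blank) = q(loaded)/q(drug-free). Dilution lowers c while leaving droplets largely intact, so even a dimmed sample can give a straight line.

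4. Select a dye with R equal to 1 within independent batch variation, or calibrate each formulation separately. Expect R below 1 for DiD and near 1 for DiR. Supporting data are sparse, and DiI's ratio is unknown, so let the measurement decide.

5. Test storage separately, because R misses fading shared by both samples. Hold aliquots at 37 °C for 72 hours and calculate percent loss as 100 × (1 − warmed/refrigerated) from same-day readings. DiD and DiR can both fade.

6. Check settling, which changes the c actually sampled. Compare top-layer droplet size and fluorine NMR signal before and after resuspension.

Since q depends on composition, any new recipe requires a new paired comparison.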